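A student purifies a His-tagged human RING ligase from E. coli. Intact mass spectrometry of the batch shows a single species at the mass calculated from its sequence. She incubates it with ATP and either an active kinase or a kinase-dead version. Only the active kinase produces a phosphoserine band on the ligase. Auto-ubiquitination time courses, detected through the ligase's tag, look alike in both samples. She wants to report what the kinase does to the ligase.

Question 1. When can bacterially made protein give a misleading baseline in this experiment?

It can mislead when the host's Ser/Thr kinases have already phosphorylated it. That phosphate may fill target sites and support activity, so that an added kinase seems unimportant. How commonly this occurs is unknown. Where it is possible, one compares as-purified, phosphatase-treated and rephosphorylated protein.

Question 2. Does this student need to treat her ligase with phosphatase first?

She does not. Each phosphate would add about 80 daltons, and her batch has the calculated mass. Her starting material is therefore already the unmodified baseline, and stripping it would only add handling.

Question 3. How should she analyze and report her data?

She should make the ordinary comparison, dividing phosphoserine signal by tag signal and comparing the time courses at equal ligase input. She can report that the kinase phosphorylates the ligase in vitro and that auto-ubiquitination does not require phosphorylation under these conditions. Whether the modification regulates the ligase in cells needs a separate experiment.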